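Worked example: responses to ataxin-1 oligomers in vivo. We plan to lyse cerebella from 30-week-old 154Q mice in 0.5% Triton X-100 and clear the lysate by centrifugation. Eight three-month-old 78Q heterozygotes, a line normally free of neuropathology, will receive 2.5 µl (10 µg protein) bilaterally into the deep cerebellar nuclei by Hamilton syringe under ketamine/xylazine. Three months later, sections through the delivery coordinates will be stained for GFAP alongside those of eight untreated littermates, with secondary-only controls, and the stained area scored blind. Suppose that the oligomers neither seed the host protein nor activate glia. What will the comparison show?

Secondary-only controls exclude nonspecific secondary antibody binding, and blind scoring excludes observer bias, but neither separates the oligomers from their delivery. Only one group has a needle passed through the cerebellum and 2.5 µl forced into each set of small nuclei. Penetrating injury provokes reactive astrocytes, and although the diffuse response subsides over weeks, a GFAP-rich scar commonly persists for months. Sections through the delivery coordinates sample exactly that tissue. The scar might be negligible averaged over a whole cerebellum, but it should be appreciable here against untreated littermates.

The injected material adds a second injury. Centrifugation does not remove Triton X-100, and 0.5% is roughly thirty times its critical micelle concentration, enough to dissolve cell membranes near the needle tip before it is diluted. The lysate also carries many other proteins and inflammatory cell contents. These are likely to enlarge the lesion, although by how much cannot be predicted. The line's usual freedom from neuropathology offers no protection against either injury.

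The injected mice will most likely show a greater GFAP-positive area than their untreated littermates, concentrated along the tracks and around the deposits, even though the oligomers do nothing. This could easily be misread as oligomer-induced gliosis. The appropriate comparison is with littermates injected identically with wild-type cerebellar lysate, matched for detergent, protein and volume, or better still with oligomer-immunodepleted 154Q lysate alongside a mock-depleted preparation. A buffer-only group would measure the procedural injury, and regions away from the track should be scored separately. Under the stated supposition, depleted and mock-depleted lysates should give similar staining.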